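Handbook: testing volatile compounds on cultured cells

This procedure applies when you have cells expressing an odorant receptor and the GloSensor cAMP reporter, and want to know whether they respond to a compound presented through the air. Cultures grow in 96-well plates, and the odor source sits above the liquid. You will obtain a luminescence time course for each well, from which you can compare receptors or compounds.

1. Incubate cells in CO2-independent medium with 4% GloSensor reagent for two hours at 37 °C to supply the substrate.
2. **Keep 50 µL in each well.** This is the critical step. Taking liquid away brings the vapor closer, yet reduces the signal, to around one third at 20 µL. Cell stress or substrate loss may be responsible.
3. Confirm that samples and controls are filled equally, because an underfilled well can pass for a weak receptor.
4. Lodge a 7 mm cotton ball clear of the medium, and allow 20 minutes in the reader for the baseline to settle.
5. Wet the cotton with 150 µL of aqueous odorant, initially 100 µM. Use nonvolatile forskolin on control cotton to reveal drips.
6. Record at five-second intervals for an hour, then subtract unstimulated readings at each time point. Ratios can flatter wells with dim baselines.
7. Run a volume series in 10 µL steps if you adopt brief exposures, humidification or another reporter. The default rests on limited evidence, so include larger volumes where the cotton allows.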